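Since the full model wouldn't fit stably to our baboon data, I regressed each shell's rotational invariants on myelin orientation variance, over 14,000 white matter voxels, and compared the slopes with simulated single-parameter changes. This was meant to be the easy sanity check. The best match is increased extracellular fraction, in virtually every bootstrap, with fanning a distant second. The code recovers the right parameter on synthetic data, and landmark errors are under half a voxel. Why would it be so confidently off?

Most likely your slopes also carry a myelin density effect, because dispersed white matter tends to have less myelin. Fanning and extracellular space replacing axons reduce anisotropy similarly, and differ mainly in the spherical mean, which fanning leaves unchanged. Even a small mean shift inherited from density can therefore switch the winner. Your simulations miss this by changing one parameter at a time, and every bootstrap repeats the confound.

I'd check these in order:

- Plot orientation variance against myelin area fraction, expecting a negative correlation. Regress each invariant on both together, plus any other stain metrics, centred and with an intercept. Then match the adjusted orientation slopes. If density was responsible, the spherical mean slopes should approach zero in every shell and fanning should win. Otherwise, repeat within tracts, eroding the mask.
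- Your histology measure may itself partly reflect density, since pale or sparse staining gives noisy orientations. Inspect high-variance patches, threshold out weak gradients and exclude through-plane fibres.
- The matching may favour the wrong candidate. Histology noise shrinks slopes, so compare the directions of the noise-whitened slope vectors. Vary the baseline diffusivities too, using fixed-tissue values if appropriate, because synthetic recovery only tests the code under your own assumptions.

Bootstrap by animal or large spatial block, since correlated voxels exaggerate certainty, and inspect the winner's residuals, since a poor match can still win. If the spherical mean slopes survive these checks, fit fanning and extracellular fraction together and report that orientation variance covaries with tissue composition. For another sanity check, use the highest shell's second-order invariant divided by its spherical mean, which should fall as fanning increases.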